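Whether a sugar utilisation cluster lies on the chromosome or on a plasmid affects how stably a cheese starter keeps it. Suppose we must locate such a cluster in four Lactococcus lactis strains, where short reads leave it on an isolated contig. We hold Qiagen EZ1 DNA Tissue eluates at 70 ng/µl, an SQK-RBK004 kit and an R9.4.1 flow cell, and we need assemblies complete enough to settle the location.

Reads linking the cluster to its neighbours originate when a transposase tags DNA in the presence of its elution buffer. EZ1 buffer reportedly hinders this above 2 µl, perhaps through azide, whereas closure is possible with about 125 ng. Buffer volume thus outranks the 400 ng target, and the extract volume becomes the smaller of 2 µl and 400/70, or 5.7 µl. Use 2 µl, giving 140 ng, plus 5.5 µl of water, then locate the cluster in the assemblies. The limit is poorly documented, so check several volumes against bead-cleaned DNA if yields disappoint.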